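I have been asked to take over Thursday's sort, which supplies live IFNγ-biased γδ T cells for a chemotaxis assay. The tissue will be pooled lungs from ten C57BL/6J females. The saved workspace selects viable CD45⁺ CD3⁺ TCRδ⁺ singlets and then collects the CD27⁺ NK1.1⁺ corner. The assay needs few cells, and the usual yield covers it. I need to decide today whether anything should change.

My one question is whether NK1.1 points toward the right subset. It misleads in FVB/n mice, where it favors CD27⁻, IL-17-biased cells, particularly lung Vγ6⁺ cells. With those donors I would collect on CD27 and drop the NK1.1 requirement.

These animals are C57BL/6J, however, and in that strain NK1.1 is higher on the CD27⁺, IFNγ-biased cells we want. The saved gates therefore fit the job. I will set the boundaries with the usual fluorescence-minus-one controls and collect the double-positive cells on Thursday as planned.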